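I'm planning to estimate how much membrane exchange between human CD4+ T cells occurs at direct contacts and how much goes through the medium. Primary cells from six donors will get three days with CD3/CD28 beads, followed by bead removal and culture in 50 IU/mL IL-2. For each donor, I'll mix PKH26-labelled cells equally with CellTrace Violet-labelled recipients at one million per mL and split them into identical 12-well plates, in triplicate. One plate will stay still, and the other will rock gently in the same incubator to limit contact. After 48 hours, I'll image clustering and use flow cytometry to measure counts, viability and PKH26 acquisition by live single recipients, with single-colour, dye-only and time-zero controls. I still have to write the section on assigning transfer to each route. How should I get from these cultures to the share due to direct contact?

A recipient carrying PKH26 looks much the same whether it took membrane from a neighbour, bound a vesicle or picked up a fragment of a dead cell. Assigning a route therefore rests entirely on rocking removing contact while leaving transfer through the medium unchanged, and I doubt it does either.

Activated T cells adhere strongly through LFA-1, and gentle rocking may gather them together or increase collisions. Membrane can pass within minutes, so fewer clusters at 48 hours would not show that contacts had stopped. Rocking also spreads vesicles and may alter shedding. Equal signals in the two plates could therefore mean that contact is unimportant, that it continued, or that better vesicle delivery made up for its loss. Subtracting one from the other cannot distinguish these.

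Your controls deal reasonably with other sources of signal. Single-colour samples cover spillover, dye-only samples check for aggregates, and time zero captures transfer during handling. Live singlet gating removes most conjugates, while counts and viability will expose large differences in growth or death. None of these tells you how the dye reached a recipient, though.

Nor do they tell you whether both plates remain equally activated. The cells start alike, but after bead removal their neighbours are a remaining source of stimulation, through adhesion and locally delivered cytokines. To the extent that rocking breaks up clusters, it may let activation decline despite the added IL-2, even with unchanged growth. That could reduce vesicle release and uptake as well as adhesion, making contact look more important than it is. Labs report mixed effects of agitation, so treat this as a risk to measure.

Add CD25 and ICAM-1 to your panel at time zero and 48 hours, and calculate each donor's ratio of rocked to still intensity. Present those ratios beside the clustering images and the proportional drop in background-corrected PKH26 uptake.

In the section, state that lower marker levels will mean the drop reflects agitation, contact and activation together and cannot be converted into a contact share. With stable markers and clearly fewer clusters, offer it only as a rough estimate, because brief contacts and vesicle redistribution remain.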